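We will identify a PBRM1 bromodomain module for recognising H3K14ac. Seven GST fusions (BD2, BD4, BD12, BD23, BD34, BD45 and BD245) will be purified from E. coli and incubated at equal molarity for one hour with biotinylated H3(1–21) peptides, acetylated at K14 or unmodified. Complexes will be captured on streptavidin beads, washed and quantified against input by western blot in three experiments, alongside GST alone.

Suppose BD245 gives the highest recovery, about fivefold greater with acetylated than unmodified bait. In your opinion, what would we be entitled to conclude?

What my blot actually measures is fusion protein that remains on the beads after washing. If BD245 did not recognise the acetyl group, sticking through GST, streptavidin or the histone sequence should give similar recovery with both peptides. A fivefold preference, with GST alone as a control and comparable peptide loading, is hard to explain that way. Normalising each construct to its input also largely removes differences in transfer and detection.

I do wonder about avidity. GST dimerises, BD245 has three bromodomains, and the beads display many peptides close together. That could considerably improve retention and help BD245 outrank shorter constructs. It would still be amplifying acetyl-dependent binding, so it limits claims about intrinsic affinity or cooperativity without undermining the observed preference.

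Could the short peptide mislead me? A nucleosome adds DNA contacts and restricts tail access, which might change the ranking in chromatin. But bromodomains recognise acetyl-lysine and a few neighbouring residues, which H3(1–21) supplies. The two baits differ only by that modification, so missing DNA and histone core are unlikely to manufacture a fivefold preference.

I would conclude that BD245 binds the H3 tail directly, prefers the K14-acetylated form, and is the best-recovered H3K14ac-binding module of the seven under these conditions. That is a sound basis for taking it forward. The fivefold figure is a recovery ratio rather than an affinity ratio, and selectivity over other acetylation sites or behaviour on nucleosomes would be separate questions.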